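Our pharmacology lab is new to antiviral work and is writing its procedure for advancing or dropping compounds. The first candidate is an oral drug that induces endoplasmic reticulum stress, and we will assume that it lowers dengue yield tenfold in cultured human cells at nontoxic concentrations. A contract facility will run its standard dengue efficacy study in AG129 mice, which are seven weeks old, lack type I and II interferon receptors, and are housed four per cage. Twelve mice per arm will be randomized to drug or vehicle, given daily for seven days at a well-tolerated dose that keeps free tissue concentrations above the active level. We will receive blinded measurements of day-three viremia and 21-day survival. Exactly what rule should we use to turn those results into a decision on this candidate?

The natural rule is to advance the drug if it lowers viremia or improves survival, and otherwise drop it. I need to check whether both halves of that rule are sound.

Inadequate exposure and overt toxicity are addressed by the stated dosing, while randomization and blinding limit bias. Twelve mice per arm should reveal a tenfold effect unless variability is large, but may miss a moderate survival benefit. Day-three viremia falls within treatment, so I would make it primary.

The harder issue is whether these mice can express the drug's mechanism. It acts on the host, and endoplasmic reticulum stress can amplify interferon responses. If that explains its activity in human cells, it could fail in AG129 mice despite ample exposure. It might instead impair viral protein folding or assembly, needing no interferon at all. Neither possibility has been established, so a convincing negative could discard a useful drug.

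That is cheap to examine. I would repeat the yield assay at nontoxic concentrations matching the free tissue exposure, comparing AG129 cells with corresponding wild-type mouse cells and the original human cells. This also reveals whether the drug works in mouse cells at all.

My rule would be to advance if viremia falls by at least 0.5 log10, with a 95% confidence interval excluding zero and no sign of worse survival. I would also advance on a survival benefit at log-rank P below 0.05, subject to replication if viremia is unchanged. I would drop for inefficacy only if the interval excludes a 0.5 log10 reduction, survival shows no benefit, and the drug works in AG129 cells. Significantly worse survival would stop development at this dose. Everything else is inconclusive, calling for a repeat if imprecise, or an interferon-competent model with a responsive target if AG129 cells do not respond.

The threshold is a judgment. I cannot predict efficacy, but I am confident that a negative mouse result alone should not eliminate this candidate.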